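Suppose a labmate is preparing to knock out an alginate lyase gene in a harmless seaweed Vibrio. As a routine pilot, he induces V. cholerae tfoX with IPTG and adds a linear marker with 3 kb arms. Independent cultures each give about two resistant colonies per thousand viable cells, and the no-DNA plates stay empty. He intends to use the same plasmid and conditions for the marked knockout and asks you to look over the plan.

His plan is sound. Induction of tfoX alone can sell a strain short when transformants are detectable but scarce. In that situation QstR may be limiting, and a comparison with tfoX-qstR is worth the work. Here the pilot frequency is two in a thousand, which makes this isolate a strong transformer, and strong transformers need only tfoX. The empty control plates also show that the colonies depend on added DNA. He should keep his plasmid, transform with the knockout cassette under the pilot conditions, and pick his mutants as usual.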